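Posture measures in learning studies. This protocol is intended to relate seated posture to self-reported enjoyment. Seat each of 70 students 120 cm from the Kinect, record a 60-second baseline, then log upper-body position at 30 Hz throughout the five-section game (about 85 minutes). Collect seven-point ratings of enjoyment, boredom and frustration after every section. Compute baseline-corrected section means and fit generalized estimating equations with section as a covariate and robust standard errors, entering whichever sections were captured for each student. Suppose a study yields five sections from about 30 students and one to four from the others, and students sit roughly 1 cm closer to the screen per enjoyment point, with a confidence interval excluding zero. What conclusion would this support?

With 40 of 70 students missing sections, the first thing to weigh is why those recordings were lost. Ordinary GEE can be biased if loss depends on posture, and robust standard errors don't repair that. Students might, for example, lean or slump out of tracking.

However, your effect spans only about 6 cm across the whole rating scale, while a Kinect at 120 cm leaves roughly 40 cm or more before its near depth limit. Losing extreme leaners or slumpers would also tend to flatten the slope. Creating it would require substantial selective loss of students who were close but unhappy, or distant but enjoying themselves, which is less plausible than recording failures or unfinished games. Comparing ratings for captured and lost sections would be a useful check.

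Students might also drift backwards as enjoyment fades over 85 minutes, but your section covariate absorbs that shared trend.

The result would support a modest association: in this game, greater reported enjoyment goes with sitting about 1 cm closer per point, relative to baseline. The gaps are unlikely to overturn its direction. It is a population-average estimate combining differences within and between students, so it doesn't establish causation or show that posture can gauge an individual's enjoyment.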